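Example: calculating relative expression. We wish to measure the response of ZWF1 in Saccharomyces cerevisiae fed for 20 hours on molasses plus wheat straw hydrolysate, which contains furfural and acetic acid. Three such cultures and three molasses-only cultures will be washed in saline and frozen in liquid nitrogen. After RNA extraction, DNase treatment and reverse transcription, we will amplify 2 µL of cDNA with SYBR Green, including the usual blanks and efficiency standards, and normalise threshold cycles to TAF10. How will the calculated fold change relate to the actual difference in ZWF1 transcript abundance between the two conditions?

Your calculation gives the fold change in ZWF1 divided by the fold change in TAF10. Differences in RNA recovery, reverse transcription yield and the amount of cDNA in the 2 µL largely cancel because both genes share them, and your standards account for amplification efficiency. A response of TAF10 itself to hydrolysate would not cancel.

If TAF10 fell by half, an unchanged ZWF1 would appear to double, and if it doubled, it would hide a true twofold induction. However, TAF10 encodes a subunit of the general transcription complexes TFIID and SAGA and is among the more stable yeast reference transcripts across growth conditions. It has no direct role in furfural reduction or acid tolerance, whereas ZWF1 supplies NADPH used in detoxification. After 20 hours of feeding, you are also sampling adapted cells rather than an acute shock. As a rough estimate, I would allow for a few tenths of a cycle of drift, or about 20–30%. That matters for a 1.2-fold result but would not overturn a twofold or larger one.

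The saline wash is another possible source of error, since yeast transcripts can change within minutes and the two cultures need not respond identically once their medium is removed. A long, warm wash could erode the difference, but a brief, cold one followed by freezing leaves little opportunity for that.

You should therefore expect the calculated fold change to approximate the real difference in ZWF1 transcript abundance, in both direction and size. Use the efficiency-corrected ratio, which reduces to 2^(−ΔΔCt) when both assays double each cycle, with molasses alone as the calibrator. Comparing TAF10 threshold cycles at equal RNA input is an easy check, and a second reference such as ALG9 is worthwhile if you need to interpret a small change.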